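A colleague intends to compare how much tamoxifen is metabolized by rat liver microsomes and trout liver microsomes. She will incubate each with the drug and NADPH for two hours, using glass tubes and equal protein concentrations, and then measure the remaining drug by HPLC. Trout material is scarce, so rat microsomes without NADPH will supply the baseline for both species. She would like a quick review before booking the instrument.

The trout preparation needs its own baseline. Non-metabolic tamoxifen loss differs by tens of percentage points between human liver and hamster cell microsomes, even in glass at equal protein. Rat and trout cannot be presumed to match, and a mismatch could supply the entire apparent trout turnover. Separate controls are used in practice, though never directly tested against sharing. She should incubate each preparation with and without NADPH, divide the difference in remaining drug by the dose, and multiply by 100. Until the trout control exists, she should report only drug recovered for that species.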